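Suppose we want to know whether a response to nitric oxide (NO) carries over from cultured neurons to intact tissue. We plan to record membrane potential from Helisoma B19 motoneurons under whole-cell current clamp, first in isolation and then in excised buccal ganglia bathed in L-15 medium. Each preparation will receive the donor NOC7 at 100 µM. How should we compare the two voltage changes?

Each reading arises as a subtraction, the voltage with donor minus the voltage before it. Writing D for the dose and E for the tissue's own NO production gives:

Response = V(E, D) − V(E, 0).

Both terms contain E, so an equal dose does not guarantee an equivalent test. Isolated B19 depolarizes by a few millivolts, but in the ganglion, NO synthase activity holds this difference near zero. Blaming opposing synapses straight away overlooks E.

The method follows from bringing E toward zero while holding D fixed. Incubate ganglia for 1 to 2 hours in 1 mM L-NAME plus 100 µM 7-nitroindazole, alongside a time-matched vehicle group. Record the baseline, then apply 100 µM NOC7, which needs no enzyme to release NO. Expect roughly 3 mV of depolarization.

The subtraction cannot reveal why this works. Ambient NO might already exert its full effect, or it might sustain an inhibitory circuit. Either way, lower E and repeat the dose before you attribute the missing response to circuitry.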